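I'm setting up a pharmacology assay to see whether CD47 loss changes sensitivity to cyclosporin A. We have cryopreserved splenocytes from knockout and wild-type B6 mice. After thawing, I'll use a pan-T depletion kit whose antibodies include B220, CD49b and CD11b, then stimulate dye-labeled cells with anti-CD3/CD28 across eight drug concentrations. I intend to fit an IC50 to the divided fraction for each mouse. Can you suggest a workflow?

The priority is to establish which cells each curve describes. Immature NK cells without B220, CD49b or CD11b pass through your kit, and CD47-deficient spleens carry more of them. They divide in stimulated cultures, particularly in knockouts, probably using IL-2 from T cells. An IC50 fitted to all live cells could therefore blend two responses in proportions that vary by genotype.

1. Reserve some of every isolate before adding dye, along with unseparated splenocytes for setting the NK gate.
2. Apply Fc block, then a viability stain and antibodies to CD3, CD4, CD8 and NK1.1. Include CD122 or NKp46 if there is room. DX5 cannot reveal cells that escaped by lacking CD49b.
3. From all live singlets, tabulate the CD3+, CD4+ and CD8+ percentages.
4. Find the CD3−CD4−CD8− population and its NK1.1+ subset, and compare both across genotypes as percentages of live singlets. Follow up any sizable NK1.1-negative remainder, which could contain CD122+ precursors or other lineages.
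5. Divide the T-cell number you want by the CD3+ fraction. For 60,000 T cells at 75% purity, dispense 80,000 live cells. The contaminants will still be present.
6. If carryover differs, consider supplementing the depletion with anti-NK1.1 or sorting CD4+ and CD8+ cells. Process both genotypes alike and measure purity again. Anti-NK1.1 also takes out NKT cells and leaves NK1.1-negative precursors.
7. Use the panel again at harvest for every dose. Fit curves to NK1.1-negative CD4+ and CD8+ cells, as surface CD3 falls with stimulation.

Compare these with the ungated values, which should equal (1 − f) × T + f × C. Here f is the harvest contaminant fraction, and T and C are the divided fractions of T cells and contaminants.

Evidence for this carryover is limited, and neither the remedies nor the effect of freezing is established, so pilot one vial per genotype. Because gating cannot undo effects on neighboring cells, verify any IC50 shift with more highly purified cells.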